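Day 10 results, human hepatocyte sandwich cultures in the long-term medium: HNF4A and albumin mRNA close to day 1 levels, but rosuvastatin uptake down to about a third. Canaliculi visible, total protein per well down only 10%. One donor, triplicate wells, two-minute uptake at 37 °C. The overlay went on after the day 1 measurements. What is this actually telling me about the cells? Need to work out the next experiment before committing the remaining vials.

My best reading is that the cells are still hepatocytes but have lost some uptake capacity. OATP1B1, OATP1B3 and NTCP can decline or leave the membrane while HNF4A and albumin mRNA hold up. A 10% protein loss can't explain the drop, and visible canaliculi say little about basolateral uptake.

However, I changed both culture age and overlay. The gel could slow substrate access enough to matter in a two-minute assay, so I can't yet blame the cells for all of it. A medium component inhibiting uptake is a less likely third possibility.

I'll use one vial from the same donor to separate these:

1. I'll measure uptake on day 1 with and without overlay, allowing a few hours for gelling, then in overlaid wells on days 5 and 10. An immediate drop implicates access, while a progressive decline under the overlay implicates the cells.
2. Each condition gets triplicates with and without 100 µM rifamycin SV, since the inhibitable component is what I need to compare. Calcium stays in the buffer to keep the canaliculi sealed, and cell-free overlay blanks will catch drug trapped in the gel.
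3. On days 1 and 10, I'll sample at 1, 2 and 5 minutes. An initial lag would support a diffusion barrier.
4. A few wells will get basic maintenance medium for the last two hours on day 10. Rapid recovery would suggest direct inhibition.

Before thawing, I'll run SLCO1B1, SLCO1B3 and SLC10A1 on any leftover cDNA. A fall would support lost expression, while steady levels would make membrane staining worthwhile.

If the overlay explains it, I only need an overlaid baseline, and inhibition just needs a washout. If the decline is real, I'll run uptake studies by day 4 or 5, or earlier if necessary. The remaining vials stay frozen until I have that window, and I'll confirm it in a second donor before generalising.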